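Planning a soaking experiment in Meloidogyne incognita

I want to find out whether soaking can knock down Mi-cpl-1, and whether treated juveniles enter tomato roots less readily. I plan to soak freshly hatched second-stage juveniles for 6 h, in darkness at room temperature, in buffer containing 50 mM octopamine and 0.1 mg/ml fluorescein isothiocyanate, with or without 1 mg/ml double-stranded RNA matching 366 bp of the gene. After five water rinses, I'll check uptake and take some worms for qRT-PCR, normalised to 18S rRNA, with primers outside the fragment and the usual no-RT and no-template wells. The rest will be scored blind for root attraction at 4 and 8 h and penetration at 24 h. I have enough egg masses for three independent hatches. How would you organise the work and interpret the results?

Both groups receive octopamine and fluorescein isothiocyanate, so their effects are matched. The remaining difference combines the Mi-cpl-1 sequence with exposure to concentrated RNA.

Could any double-stranded RNA lower the transcript through stress? To mimic convincing silencing, it would have to cut Mi-cpl-1 by roughly half relative to 18S within six hours. Stable ribosomal RNA could conceal a general decline in messenger RNA, but a fall that large is unlikely in active, healthy juveniles. Measuring an unrelated messenger RNA would check this cheaply.

Behaviour is more vulnerable, because even modest sluggishness from the RNA or its preparation could delay arrival at roots. An additional soak with a similar-length GFP fragment, prepared identically at 1 mg/ml, would show how much of any deficit depends on sequence.

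Each hatch should therefore be split among buffer, GFP and Mi-cpl-1 soaks. After rinsing, record motility and pharyngeal fluorescence, which shows ingestion of dye rather than silencing. Freeze one portion for qRT-PCR, apply equal numbers of live juveniles to matched roots, and stain with acid fuchsin at 24 h. The likeliest result is partial, sequence-specific knockdown. If penetration also falls against both controls while motility remains normal, that supports a role in infection. Reduced attraction would suggest that fewer arrivals explain some of the deficit, whereas normal attraction would point to entry itself. Knockdown without a phenotype could reflect surviving protease, and an unchanged transcript warrants another measurement at 24 h before soaking is judged ineffective.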